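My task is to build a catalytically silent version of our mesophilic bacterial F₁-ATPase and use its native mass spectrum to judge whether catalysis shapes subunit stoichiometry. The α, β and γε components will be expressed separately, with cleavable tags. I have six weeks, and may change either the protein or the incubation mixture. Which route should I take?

Either route alters a site that does more than one job. When two jobs depend on the same structure, knocking out one can harm the other, and the whole loss gets charged to the first. I remember that a BRAF mutation used to separate kinase pairs also weakens binding of certain drugs, exaggerating how much their effects need pairing.

My catalytic sites lie between subunits, so silencing them could spoil the ring and make catalysis look essential for building it. Indeed, either AMP-PNP or changing α's catalytic arginine to glutamine can leave only α₂β₂γε, whereas ADP and ATPγS allow α₃β₃γε. These tools are not interchangeable, and the third αβ pair seems least forgiving. Not every lab sees the same, so I must test this.

I will begin with wild type at 3:3:1, comparing ADP, ATPγS and AMP-PNP against ATP and no nucleotide. Nucleotide and MgCl₂ will be 2 mM each, including during measurement. Any mutant gets its own check for the 378 kDa ring, since forming αβ pairs proves too little.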